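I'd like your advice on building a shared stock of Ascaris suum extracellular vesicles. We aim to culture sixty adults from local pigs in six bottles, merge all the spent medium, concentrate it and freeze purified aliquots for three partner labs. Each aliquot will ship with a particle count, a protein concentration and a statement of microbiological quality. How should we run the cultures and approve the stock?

The standard approach is to use penicillin and streptomycin and approve anything with clean plates and low endotoxin, but that lets mycoplasma through. They can survive both drugs, go unseen in both tests and purify alongside vesicles. One affected bottle could contaminate your whole stock.

Hold each daily harvest separately until it passes a mycoplasma-specific assay, with working controls, as well as plating.

Include ciprofloxacin from the outset. Ascaris cultures need it to exclude mycoplasma, though the published record is slight. Wash at 37 °C in 0.9% saline containing ciprofloxacin (10 µg/mL), penicillin (200 U/mL), streptomycin (200 µg/mL) and amphotericin B (1.25 µg/mL). Give four changes of 15 minutes, then three of 60 minutes. Halve all four concentrations for culture in RPMI-1640 at 37 °C with 5% CO2, renew the medium daily and end after three days.

Quarantine a positive harvest, verify it by PCR, then try the full procedure with new worms and retest. Build the stock solely from harvests that passed, and list both tests on the shipping statement.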